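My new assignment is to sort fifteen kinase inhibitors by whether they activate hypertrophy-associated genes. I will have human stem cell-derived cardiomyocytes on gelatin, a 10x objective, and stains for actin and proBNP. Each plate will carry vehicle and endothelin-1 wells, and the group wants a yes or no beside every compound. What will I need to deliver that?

My only positive control is a strong one. Endothelin-1 can show up clearly while these images overlook two- to fivefold increases in NPPA or NPPB. That happens with protein kinase C modulators in one human line, so I should allow for it with my inhibitors. I will run 24-hour qPCR on both genes, since either may respond alone, comparing reference-normalized expression with vehicle across separate differentiations. As a working rule, still unvalidated, I will write "no" only where both upper confidence limits sit below 1.5-fold.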